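A toxicologist would naturally assume that airway cultures given no test chemical show only background DNA damage. But assays for bulky lesions include repair inhibitors, and a dose that bronchial monolayers tolerate raises damage in differentiated cultures, for unknown reasons. The control creeps upward, leaving less room to see a harmful chemical.

Microbiologists place similar trust in a reporter gene with no DNA inserted ahead of it. This empty construct can read higher than the true background of a fragment under test, so a weak but working promoter merely ties with it and is declared silent.

In both cases, the supposed zero already contains something resembling the effect being sought.

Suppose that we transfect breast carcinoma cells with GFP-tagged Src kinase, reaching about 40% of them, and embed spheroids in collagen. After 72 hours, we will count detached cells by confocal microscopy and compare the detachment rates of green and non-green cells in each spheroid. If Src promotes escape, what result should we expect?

Here the zero comes from inside the treated sample. Whenever a reference is pushed in the direction of the expected response, the measured effect shrinks, and if it is pushed further than the test group, the sign changes. Like the inhibitor-treated culture and the empty reporter, the non-green cells may read high, since they share junctions, matrix and medium with cells making the kinase. Green cells could therefore escape less often even if Src promotes escape.

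For Src this is only a suspicion. It comes from squamous carcinoma spheroids partly transfected with another kinase, FAK, where most escaping cells are reporter-negative. That evidence is largely qualitative, and the mechanism is unknown.

Because the phenotype can appear mainly in negative cells, an internal comparison can reverse the answer. Lowering the dose, as the toxicologist would, cannot guarantee unaffected neighbours. Instead, grow separate GFP-only spheroids of matching size and transfection efficiency. Calculate the fraction detached for all cells, green cells and non-green cells, and subtract the corresponding control fraction from each. Report the overall difference first, followed by which cells carry it.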